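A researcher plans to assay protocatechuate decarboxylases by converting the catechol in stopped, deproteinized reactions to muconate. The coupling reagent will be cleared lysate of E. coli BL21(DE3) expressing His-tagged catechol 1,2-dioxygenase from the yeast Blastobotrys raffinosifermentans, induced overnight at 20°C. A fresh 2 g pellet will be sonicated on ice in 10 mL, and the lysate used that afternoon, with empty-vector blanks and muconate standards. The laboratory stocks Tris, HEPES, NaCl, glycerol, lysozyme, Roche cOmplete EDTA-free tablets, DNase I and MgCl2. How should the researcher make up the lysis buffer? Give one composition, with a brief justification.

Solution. Start with what the enzyme needs. Catechol 1,2-dioxygenase uses a tightly held nonheme ferric iron, so strong chelators and reductants are undesirable, but the listed stocks introduce neither. The His tag imposes no constraints because there is no purification. A pH near 7.5 suits this enzyme family while avoiding the faster catechol autoxidation of alkaline solutions. Either buffer would serve, although HEPES shifts less between ice and assay temperature.

Next consider background, assuming muconate is read at 260 nm. A 2 g wet pellet contains very roughly 100 mg of nucleic acid, giving the extract an absorbance on the order of 200. Diluted 500-fold, that becomes about 0.4, compared with about 1.7 for 100 µM muconate. Even a few units of dioxygenase per milliliter of lysate would convert that much catechol within tens of minutes at this dilution, which is adequate because the decarboxylase reactions are already stopped. The planned blanks account for the background, and ordinary additives contribute little beside it.

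Then consider carryover and stability. Salt, magnesium and protease inhibitors cannot disturb decarboxylases that have already been removed. BL21(DE3) lacks Lon and OmpT, and the extract will spend only hours on ice, so an inhibitor tablet offers little. Glycerol is similarly dispensable without freezing or storage.

Finally, consider breakage and handling. One gram of cells per 5 mL is an ordinary density for sonication, which both opens the cells and shears their DNA. Lysozyme is therefore unnecessary, as are DNase I and its magnesium. Digestion would not lower the ultraviolet background anyway, since the fragments still absorb and most of the nucleic acid is RNA.

The buffer should be 50 mM HEPES, adjusted to pH 7.5 with NaOH, containing 100 mM NaCl. For 10 mL, combine 0.5 mL of 1 M HEPES with 0.2 mL of 5 M NaCl, make up to volume with water and chill. This is very likely to give an active coupling reagent for the afternoon.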